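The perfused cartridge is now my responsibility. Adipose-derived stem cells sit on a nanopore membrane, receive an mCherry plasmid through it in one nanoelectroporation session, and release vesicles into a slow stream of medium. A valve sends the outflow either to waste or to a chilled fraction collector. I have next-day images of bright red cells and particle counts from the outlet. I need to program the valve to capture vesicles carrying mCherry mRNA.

The tempting program runs to waste overnight and collects once the cells glow. But fluorescence reports accumulated protein, and poration raises particle output even without plasmid. Vesicle mRNA can peak by about 8 hours, ahead of the particle peak near 12, and fade while the cells still express strongly. I could be pumping my best product down the drain.

Instead I'll save eight consecutive 4-hour fractions from the pulse onward, allowing for transit time in the tubing. Unpulsed and buffer-pulsed cartridges will be my controls. After size exclusion, I'll determine each fraction's total particles, N, and total copies, M, using DNase, synthetic mRNA standards and reactions without reverse transcriptase. The valve should switch to waste once ΣM levels off and further collection just lowers ΣM/ΣN.

My placeholder is 0–16 hours. That figure has little evidence behind it and comes from different hardware, so these fractions get the final say. Then I'll test the retained pool for intact transcript and new mCherry production in recipient cells.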